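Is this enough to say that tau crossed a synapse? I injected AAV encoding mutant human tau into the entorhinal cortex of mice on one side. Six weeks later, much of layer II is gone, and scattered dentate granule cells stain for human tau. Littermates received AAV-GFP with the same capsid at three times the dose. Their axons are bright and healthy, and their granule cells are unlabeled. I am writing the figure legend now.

No. A leading explanation is that dying terminals released AAV, which transduced granule cells that then made their own tau. Your GFP group gives no grounds for favoring protein transfer, even at triple the dose, because its axons stayed intact.

Co-inject the GFP vector with the damaging tau dose, and compare with GFP alone at equal total particles. If granule cells turn green only with degeneration, suspect vector release. That evidence is indirect, so also probe them for transgene RNA. Meanwhile, write that tau appeared downstream after degeneration, by an undetermined route.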